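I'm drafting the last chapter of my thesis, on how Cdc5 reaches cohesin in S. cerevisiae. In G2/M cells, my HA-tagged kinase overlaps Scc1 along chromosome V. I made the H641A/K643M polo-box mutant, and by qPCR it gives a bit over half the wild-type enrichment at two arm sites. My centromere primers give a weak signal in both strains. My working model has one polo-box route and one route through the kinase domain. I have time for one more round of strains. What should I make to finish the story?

Make cdc5-W517F/V518A/L530A before you write about two routes. Your present mutant lacks the two pincer residues that contact phosphate, but its peptide-binding cleft is intact. It normally keeps something like 50–70% of the signal at cohesin, so your result fits recruitment through the polo-box alone. Why it still binds is untested, though the cleft and multiple docking sites on the partner may be enough. The triple cleft allele should remove nearly everything, as should W517F/H641A/K643M.

The triple cleft allele cannot keep cells growing, so put it, tagged and under its own promoter, into a strain whose wild-type CDC5 can be shut off. Build matching wild-type, pincer and untagged strains. Hold each in G1, shut off the wild-type copy for about 30 minutes, and release into a G2/M block while keeping it off.

Add a few more arm sites to your qPCR panel. Give the centromere little weight, since it carries little Cdc5 for its amount of cohesin. For each site, take ChIP/input and work out (mutant − untagged)/(wild type − untagged). Blot the same cultures to confirm that the tagged proteins are equally abundant.

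Even then, lost signal will not prove a need for phosphorylation, because changing hydrophobic residues can upset folding. Your other new allele should therefore be SCC1 with serines 183, 194, 195, 219 and 220 all changed to alanine. Mutating just its Cdk consensus sites leaves recruitment intact. Confirm by ChIP that the altered Scc1 still loads, and then measure wild-type Cdc5 in that background.

If both the cleft allele and the Scc1 allele bring the arm signal near background, write up one docking route and describe H641A/K643M as a partial loss of function. Limit that claim to cohesin sites, since subtelomeric Cdc5 persists even with the cleft disrupted.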